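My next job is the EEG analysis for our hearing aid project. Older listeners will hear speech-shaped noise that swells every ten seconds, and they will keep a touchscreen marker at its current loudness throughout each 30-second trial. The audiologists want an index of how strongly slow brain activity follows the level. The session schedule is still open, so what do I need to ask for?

I need listening-only runs. Rating can add harmonics with tones and might do so here, inflating a summed index.

Repeating transients could reach the fundamental too, so I'll replace every trial with trial − a + b. Here a is its 0.5-second moving mean, and b is a after 2-second median filtering and then Gaussian smoothing (1-second full width at half maximum).

My index will be mean log power near Cz at 0.1 Hz, minus the flanking bins' average, taken from listening-only runs if rating shifts it. I'll list task-dependent harmonics separately.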